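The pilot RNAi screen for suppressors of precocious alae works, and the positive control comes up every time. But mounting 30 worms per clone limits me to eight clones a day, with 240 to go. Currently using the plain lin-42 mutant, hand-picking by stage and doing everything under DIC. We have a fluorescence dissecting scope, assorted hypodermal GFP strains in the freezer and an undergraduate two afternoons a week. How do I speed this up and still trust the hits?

Screen on the plate with col-19::gfp, if it's among your strains, and save DIC for hits. Cross it into lin-42 and look under the dissecting scope for loss of early GFP in L4s. First compare alae in marked and plain mutants, since scm::gfp and mlt-10::gfp themselves suppress precocious alae in lin-42 nulls, and col-19::gfp may or may not. Then confirm that it separates your positive control from empty vector and agrees with alae.

Replace picking with timed egg lays (or bleached eggs, if laying is poor) on duplicate RNAi plates, aiming for 30 to 40 clones a day, scored blind with both controls. The undergraduate can seed and code plates.

Check stage and that adults turn green, since slow growth or reporter knockdown can mimic suppression. Retest hits by DIC on 30 worms of the plain mutant, and sequence the inserts.

While crossing, or if the reporter weakens the phenotype or otherwise disappoints, mount ten plain mutants per clone and expand only the promising ones.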